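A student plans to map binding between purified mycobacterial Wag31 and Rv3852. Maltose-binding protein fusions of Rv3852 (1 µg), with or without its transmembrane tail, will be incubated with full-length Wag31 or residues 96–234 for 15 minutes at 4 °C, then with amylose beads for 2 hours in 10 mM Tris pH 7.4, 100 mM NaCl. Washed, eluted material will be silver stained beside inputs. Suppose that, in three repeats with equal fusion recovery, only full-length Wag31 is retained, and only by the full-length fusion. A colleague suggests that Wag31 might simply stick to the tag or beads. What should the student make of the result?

I first ask whether sticking to the tag or beads could produce this pattern. Wag31 is an oligomerizing coiled-coil protein, and two hours in a mild buffer gives it every chance to adsorb or sediment. But the tail-less fusion presents the same maltose-binding protein on the same beads, with the same Wag31 and washes. Background binding should therefore appear in that lane too, and it doesn't.

Would that background really be equal in both lanes? Removing a short tail changes the mass of the fusion by only a few percent, so 1 µg supplies nearly the same amount of tag, and equal recovery confirms comparable loading. To explain a present-versus-absent result, the tag would have to be far stickier or more accessible in one construct. That is unlikely when it binds amylose equally well in both.

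What does differ is a hydrophobic segment in buffer without detergent. I can imagine it clustering the fusion or offering a greasy surface to Wag31, whose N-terminal region associates with membranes. The failure of residues 96–234 to bind argues against indiscriminate stickiness, although it doesn't exclude a hydrophobic contact. That limits what I can say about the nature of the contact and whether it occurs in a bilayer, but the binding would still depend on Rv3852's tail.

I would take the result as evidence that the purified proteins associate directly under these conditions, requiring the transmembrane tail of Rv3852 and something in Wag31 outside residues 96–234. The N-terminal region is the likeliest candidate, although the fragment also lacks the extreme C-terminus, and a required region need not be the contact surface itself. The colleague's explanation is already answered by the tail-less fusion. A tag-only lane would be tidy for the figure, but the conclusion doesn't depend on it.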